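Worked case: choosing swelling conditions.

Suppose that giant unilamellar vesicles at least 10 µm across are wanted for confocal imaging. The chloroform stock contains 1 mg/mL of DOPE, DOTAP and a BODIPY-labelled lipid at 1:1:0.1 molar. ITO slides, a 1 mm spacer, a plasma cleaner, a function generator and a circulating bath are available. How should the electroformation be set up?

One might look up the main components and choose conditions from their melting points. But tabulated properties describe substances without their additives, and a melting point says only when a material becomes fluid. A minor constituent may determine which of several fluid structures it adopts.

The constituent to consider here is the aromatic label. At about 5 mol%, such dyes allow DOPE/DOTAP bilayers to interconnect from around room temperature, to an extent that varies with the label. This probably obstructs swelling. The melting rule would thus recommend a bench run, from which essentially no usable vesicles should be expected, even after plasma treatment and an increase in field.

The temperature should instead be one at which the entire mixture is lamellar. For this family, experience supports about 3 °C, though that is not a proven optimum.

Spread 15 µL of stock on nitrogen-plasma-cleaned slides and dry under vacuum for 15 minutes. Fill with 150 mM sucrose and swell for three hours with the chamber at 3 ± 1 °C. Over successive cold runs, increase the amplitude from the DOPC setting, recording both the number and the diameter of vesicles that settle in matched glucose within 30 minutes at 20 °C.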